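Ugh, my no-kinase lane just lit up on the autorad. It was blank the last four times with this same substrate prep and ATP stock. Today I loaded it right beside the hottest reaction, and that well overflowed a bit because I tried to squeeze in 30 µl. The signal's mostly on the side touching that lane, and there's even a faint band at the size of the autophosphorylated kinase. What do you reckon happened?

Almost certainly some of the hot reaction spilled into your control well. The signal is strongest on the side touching that lane, and a band at the size of the autophosphorylated kinase means that labelled kinase got into a lane that should have none. With four previous blanks, I wouldn't suspect the substrate or ATP.

To confirm it and get a clean figure:

1. Rerun the leftover samples if you have them, or repeat the reactions with the same reagents.
2. Leave an empty lane, or one containing only 1x sample buffer, between the control and any hot reaction, and load the control first.
3. Load about 15 to 20 µl, slowly, with a gel-loading tip. If you need more material, use a more concentrated sample buffer or a gel with larger wells.
4. Expose for as long as you did today, so that the comparison is fair.

If the leftover control is blank, that settles it. If it still shows both bands evenly across the lane, kinase or hot sample probably got into the tube, so make a fresh control with clean tips and cap it before handling the kinase.

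Today's gel is still a useful qualitative guide, but don't quantify the overflowed lane or subtract that control as background.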